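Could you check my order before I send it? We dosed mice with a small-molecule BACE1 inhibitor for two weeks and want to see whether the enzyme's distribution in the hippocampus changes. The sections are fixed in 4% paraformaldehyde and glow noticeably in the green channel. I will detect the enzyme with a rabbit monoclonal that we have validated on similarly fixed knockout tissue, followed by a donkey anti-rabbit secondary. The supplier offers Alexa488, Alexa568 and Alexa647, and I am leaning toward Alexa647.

Order the Alexa647. Your tissue has green autofluorescence, and moving to far red should improve contrast.

Dye choice can decide binding when the fluorophore is attached to a small inhibitor. The two are then similar in size, so the dye acts as part of the ligand and can weaken it enough to spoil staining in fixed tissue. Your inhibitor is only the treatment. The dye sits on a large secondary antibody, and an unlabeled primary recognizes BACE1, so you can choose the color on optical grounds.

Block, permeabilize and apply the primary as you did during validation. Wash, add the secondary at the supplier's recommended dilution, wash again and mount in antifade medium. Include a section without primary to reveal secondary background, an unstained section to show any remaining autofluorescence, and a knockout section to confirm specificity. Process treated and vehicle animals together, and image matched hippocampal levels at identical settings below saturation. You can then compare the distributions as planned.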